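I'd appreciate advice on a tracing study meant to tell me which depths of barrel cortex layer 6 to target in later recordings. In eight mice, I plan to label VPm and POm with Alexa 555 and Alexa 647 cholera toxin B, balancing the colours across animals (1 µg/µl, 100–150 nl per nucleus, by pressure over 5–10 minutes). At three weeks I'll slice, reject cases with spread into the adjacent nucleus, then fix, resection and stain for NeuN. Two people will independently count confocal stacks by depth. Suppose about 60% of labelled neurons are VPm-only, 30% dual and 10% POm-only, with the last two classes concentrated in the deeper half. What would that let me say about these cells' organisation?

Retrograde tracing is simplest where targets are well separated and tracer enters only through terminals. Your nuclei are adjacent, and axons bound for POm cross VPm, so uptake in passing could make POm-only cells look dual. However, cholera toxin B enters terminals far more readily than intact passing axons, and slow, small injections limit damage. Explaining away your dual class would require labelling three quarters of all POm-labelled cells this way, which is implausible. Even then, their depths would be unchanged, because the POm tracer identifies them independently.

Double labelling also relies on both injections covering matching parts of the body map. Incomplete overlap makes some dual cells look single-labelled and could account for much of your small POm-only class, so count where the two labelled fields overlap. It wouldn't readily create a depth gradient.

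You could reasonably conclude that layer 6 corticothalamic neurons are organised by depth and target. The upper half projects predominantly to VPm alone, while the deeper half holds most POm-projecting cells, about three quarters of which also innervate VPm. Target the upper half for VPm-only cells and the deeper half for dual cells, using fluorescence to confirm identity because the classes intermingle there. Treat the exact proportions as approximate.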